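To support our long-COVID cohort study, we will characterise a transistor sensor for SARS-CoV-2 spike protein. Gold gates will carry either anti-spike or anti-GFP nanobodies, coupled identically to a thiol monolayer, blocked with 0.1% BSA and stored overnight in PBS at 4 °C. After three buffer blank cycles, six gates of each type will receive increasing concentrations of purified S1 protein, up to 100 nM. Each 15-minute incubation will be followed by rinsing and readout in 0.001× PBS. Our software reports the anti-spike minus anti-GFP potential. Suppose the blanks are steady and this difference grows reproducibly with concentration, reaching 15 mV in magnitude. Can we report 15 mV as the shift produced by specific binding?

I first need the sensor to be able to see bound protein. In 0.001× PBS the Debye length is roughly 24 nm, enough to reach S1 on a nanobody, so screening is no obstacle. Steady blanks argue against differential drift or rinsing artefacts, and reproducibility across six gates of each type makes a faulty electrode unlikely. Some S1 may dissociate during rinsing, but that just makes this a measurement of retained protein.

The subtraction asks more of me. It isolates specific binding only if the anti-GFP gate experiences the same background shift as the anti-spike gate. Identical coupling and blocking make that reasonable for temperature and buffer changes. But my blanks contain no protein, so they say nothing about how either surface responds nonspecifically to S1. Different nanobodies can differ in charge, packing and how much BSA sits between them, and at this ionic strength I will sense charge changes throughout that layer.

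Could that matter on a 15 mV scale? At 100 nM, S1 could plausibly adsorb to the reference or displace some negatively charged BSA, moving its potential by millivolts in either direction. Both effects could be reproducible and grow with concentration. For illustration, shifts of +15 and 0 mV give the same output as +5 and −10 mV. In the second case most of my signal comes from the control, and calling it all specific assumes an unseen −10 mV background on the anti-spike gate. The difference alone cannot tell me which case I have.

I therefore risk misassigning the size of the effect, even if recognition is real. Before reporting it, I will extract each gate type's potential relative to its own blank baseline. If anti-GFP stays nearly flat while anti-spike carries the shift, I can reasonably attribute about 15 mV to specific binding. If the reference moves substantially, I will show both curves and call 15 mV only the differential response.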